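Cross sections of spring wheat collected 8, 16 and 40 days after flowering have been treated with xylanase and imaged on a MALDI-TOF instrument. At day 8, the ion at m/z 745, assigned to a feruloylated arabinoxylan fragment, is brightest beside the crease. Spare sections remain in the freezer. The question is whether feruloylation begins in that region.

A pentose plus an acetyl weighs 174.053 Da, two less than a feruloyl at 176.047. Acetylated fragments at 743 and 875 consequently place their M+2 isotopes on the ferulate targets, 745 and 877. Because young wheat is heavily acetylated, these isotopes, about 10% of their parents, can overwhelm the faint ferulate signal.

Removing the parents removes their isotopes. Digest the spare sections with xylanase plus an acetylxylan esterase that leaves ferulate attached, which alkali would not. Judge the crease only when 743 and 875 have vanished while 745 and 877 remain.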